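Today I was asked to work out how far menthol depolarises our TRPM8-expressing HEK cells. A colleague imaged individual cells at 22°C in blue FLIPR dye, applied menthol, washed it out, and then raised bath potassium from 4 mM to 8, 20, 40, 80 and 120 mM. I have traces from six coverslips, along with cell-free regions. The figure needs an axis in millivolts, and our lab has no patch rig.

What matters most is whether potassium really controlled the voltage during those steps. Some HEK cultures move only half as far as Nernst predicts, or less. Where K⁺ does dominate, a Nernst calibration can agree with clamp to roughly 10%, though direct evidence is slim.

For each coverslip I will remove background, read plateaus about 30 seconds in, and divide by baseline to get F/F0. I'll fit a line with an intercept to ln(F/F0) versus ln(K/4), dropping the 8 mM step because only concentrations above 10 mM are suitable. The negative of the slope is the apparent charge z, which should sit near −0.7.

If |z| is around 0.6–0.7, I'll convert the menthol responses with ΔV = (25.4 mV/|z|) × ln(F/F0). If it is far under 0.6, I could be reporting at least double the real depolarisation, so I must first borrow a rig and record voltage and fluorescence together. If it reaches 1, I should suspect a compressed voltage axis and undersized answers. That is the risk in using Goldman-Hodgkin-Katz with someone else's permeabilities, however tidy the curve looks.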